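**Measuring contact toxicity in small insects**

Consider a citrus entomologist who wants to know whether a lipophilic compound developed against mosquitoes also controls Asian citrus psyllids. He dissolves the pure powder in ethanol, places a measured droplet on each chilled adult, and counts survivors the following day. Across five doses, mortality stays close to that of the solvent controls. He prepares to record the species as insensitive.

That conclusion is premature, because dissolving a compound does not ensure its delivery through waxy cuticle. Omitting surfactant can understate potency by an order of magnitude or more. Before changing solvent or increasing the dose, he should prepare every dose and the control in ethanol containing 0.01% (v/v) Tween-80. The benefit is documented for few compounds, so he should run the same doses in ethanol alone, with a separate control. Toxicity that emerges only with Tween shows that the original formulation concealed the compound's activity.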